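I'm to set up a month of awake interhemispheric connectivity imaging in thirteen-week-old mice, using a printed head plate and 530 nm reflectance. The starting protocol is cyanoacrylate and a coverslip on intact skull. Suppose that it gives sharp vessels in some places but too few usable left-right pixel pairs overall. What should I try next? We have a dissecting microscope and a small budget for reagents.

Sharp vessels in places would tell me that light can get through the bone. I should think about what I'm adding on top: a layer that goes solid while I'm still arranging it. Any such material can preserve local mistakes, and develop more after I've lost the ability to intervene. Here each glue defect would spoil two pixels for every one it covers, so a tenth obscured could cost up to a fifth of my map.

I could easily blame the skull and waste animals on clearing agents. But EDTA doesn't measurably improve vessel visibility, and the early brilliance from urea and detergent usually fades within weeks.

So I'll change to NOA61, which waits for UV. I'll let the plate glue dry for ten minutes, put a small drop centrally, lower a 10 mm coverslip and fill inward from the gaps. Every bubble comes out under the microscope before I shield the eyes and cure. I'll try two to five minutes at 310–330 nm on a spare drop first.

Other labs' experience is mixed, so I need my own check. On surgery day and weekly, I'll measure the obscured fraction with each adhesive, and score vessel visibility separately in the areas that remain.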